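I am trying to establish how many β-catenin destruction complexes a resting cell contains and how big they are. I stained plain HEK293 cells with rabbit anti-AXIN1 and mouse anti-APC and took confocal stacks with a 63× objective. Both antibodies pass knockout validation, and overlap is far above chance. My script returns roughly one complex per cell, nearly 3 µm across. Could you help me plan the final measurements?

AXIN1 and APC can truly colocalize in HEK293 without marking a normal complex. The cells constitutively produce adenoviral E1B-55k, which encloses these endogenous proteins, plus DVL2 and tankyrase, in usually one 1–4 µm perinuclear aggregate. That would pass your controls while inflating your size estimate.

For describing normal cells, move to a line with intact WNT signaling and no E1B-55k. To interpret your present cultures, do the following.

1. Add directly conjugated anti-E1B-55k to avoid a host clash. Findings are mixed across labs, and neither diameter nor position settles identity, so count positive bodies yourself.
2. Segment that channel in three dimensions against a negative-cell threshold, fill the shells, and pad for resolution and registration error. Review this unbenchmarked mask by eye.
3. List overlapping objects separately, and exclude them before choosing thresholds for faint foci.
4. Compare two independent E1B-55k siRNAs with a control, blotting at about 72 hours and masking leftover rods.
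5. Record aggregates, candidate foci and diffuse signal in at least 100 cells per condition, then confirm in the unrelated line.

Diffuse staining may still contain unresolved complexes.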